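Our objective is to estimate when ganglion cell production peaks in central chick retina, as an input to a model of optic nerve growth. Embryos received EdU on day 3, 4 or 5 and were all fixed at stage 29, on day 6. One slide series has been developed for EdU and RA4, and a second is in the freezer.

The usual first choice, scoring EdU/RA4 double-labeled cells, would distort the birth curve. RA4 misses most ganglion cell bodies by this stage and, like neurofilament-M, temporarily labels precursors of every neuronal type. Selecting inward-migrating or vitreal cells does not fix this.

We will therefore stain the frozen series and score EdU among Islet1-positive cells negative for both Prox1 and choline acetyltransferase, thereby removing horizontal and cholinergic amacrine cells. Because support for this definition is mainly qualitative, we will cross-check against Brn3a before fitting the model.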